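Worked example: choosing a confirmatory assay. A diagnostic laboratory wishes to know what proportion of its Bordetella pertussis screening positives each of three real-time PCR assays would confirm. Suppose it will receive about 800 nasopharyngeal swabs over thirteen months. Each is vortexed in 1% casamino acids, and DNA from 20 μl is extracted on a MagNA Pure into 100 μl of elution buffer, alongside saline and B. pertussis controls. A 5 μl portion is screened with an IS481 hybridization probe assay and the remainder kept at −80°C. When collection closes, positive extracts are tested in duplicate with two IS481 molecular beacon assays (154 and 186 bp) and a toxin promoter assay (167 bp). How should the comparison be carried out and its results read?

The screen is run on fresh extracts, whereas confirmation takes place up to thirteen months later, so we should ask whether storage could handicap the later assays. To do so, it would have to destroy a substantial share of targets only 154 to 186 bp long. Purified DNA in elution buffer at −80°C is stable for years, and these extracts need only one thaw. Even occasional strand breaks would leave nearly all such short targets intact. Storage will not materially affect the comparison.

Thaw and mix each positive extract, then run all three assays in the same session with equal template volumes and positive and negative controls. Six 5 μl reactions use 30 μl of the roughly 95 μl remaining. Decide beforehand what counts as confirmation, for example at least one positive duplicate, and record single and double positives separately. Report each confirmed proportion with a 95% confidence interval, compare assays in pairs with McNemar's test, and tabulate results by screening crossing point.

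Copy number should dominate the outcome. IS481 occurs at roughly 50 to 250 copies per genome, whereas the toxin promoter occurs once. Each reaction contains DNA from only 1 μl of the original suspension, so a weak specimen may supply several IS481 copies and no promoter copy. The very weakest will give discordant duplicates even for IS481, simply through sampling.

The two beacon assays should therefore confirm most screening positives at similar rates, and the toxin promoter assay fewer, with its misses concentrated at late crossing points. A promoter positive adds species specificity, since IS481 also occurs in B. holmesii, but a promoter negative does not overturn a weak screen. Read the proportions as a fair comparison of the assays' ability to confirm this laboratory's positives.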